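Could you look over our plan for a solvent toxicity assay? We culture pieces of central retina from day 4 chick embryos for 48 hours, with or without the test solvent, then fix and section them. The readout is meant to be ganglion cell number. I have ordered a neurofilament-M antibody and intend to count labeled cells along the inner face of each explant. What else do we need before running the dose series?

You need a different antibody panel. At this age, neurofilament-M is passing through precursors of every type of retinal neuron, and so is RA4. Losing amacrine precursors could therefore register as ganglion cell toxicity. Sampling the inner face will not help, since amacrine and horizontal precursors move there too.

Start with stage-matched donors and take every explant from the same central position. Label 10 µm sections with mouse anti-Hu C/D at 1:100, rabbit anti-Prox1 at 1:5,000 and DAPI. In thin optical planes, score Hu-positive cells without Prox1 across the whole tissue, per unit length.

Your endpoint approximates day 6, so add choline acetyltransferase and discard positive cells. These early amacrine cells lack Prox1, and whether they already express Hu is uncertain.

The marker evidence comes from colocalization in embryos, and culture may shift the timing. At every dose, verify that Hu does not overlap with AP2α. If it does, Hu may have reached amacrine cells, as happens from day 7, and you should validate Brn3a instead, accepting that it may miss some ganglion cells.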